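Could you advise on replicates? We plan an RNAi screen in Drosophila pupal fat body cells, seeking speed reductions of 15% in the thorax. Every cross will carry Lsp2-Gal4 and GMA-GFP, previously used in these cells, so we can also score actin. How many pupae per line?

First consider that every animal has a label on the apparatus generating your readout. A shared disturbance survives any amount of replication. In brain slices, even clean pipette recordings can undercount neuronal connections, possibly because leaked solution dampens transmission.

Your counterpart is GMA-GFP, which apparently slows these cells. You would size the screen around a perturbed baseline, and might misjudge modest hits.

Build it with LifeAct-GFP, which doesn't significantly affect speed here. Both Utrophin-GFP and GMA-GFP do, and GMA-GFP gives none of Utrophin's visible warnings, so neither normal-looking actin nor past use is enough. Pilot about 20 pupae each of nuclear mCherry alone and with LifeAct-GFP. Check that the bias is small beside 15%, then calculate replicates from the variation between LifeAct pupae.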